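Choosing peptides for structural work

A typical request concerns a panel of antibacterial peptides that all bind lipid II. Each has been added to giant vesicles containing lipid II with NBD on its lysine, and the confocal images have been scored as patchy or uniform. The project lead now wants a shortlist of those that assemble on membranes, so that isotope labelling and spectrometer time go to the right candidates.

A patch appears when a peptide binds and gathers the dye-bearing lipid. A uniform rim can therefore mean either that the peptide does not cluster lipid II or that the dye interferes. Shortlisting directly from these scores risks discarding peptides that engage the pentapeptide stem.

1. Mark each negative as unresolved unless membrane data exclude stem involvement. Micelle models can misplace the interface, and a mobile lysine side chain can sit on a bound backbone.
2. Retest unresolved peptides with NBD at the omega end of the undecaprenyl tail, because this leaves the headgroup intact. Use about 0.4 mol% probe in DOPC, alongside untreated vesicles.
3. Compare binding to labelled and native lipid II to detect lost recognition. Preserved binding still does not guarantee assembly.
4. Examine supported bilayers with and without 1 mol% native lipid II by atomic force microscopy. Include remaining negatives, since tail labels could disturb tail binders and the evidence favouring them rests on one ligand.
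5. Shortlist peptides that assemble with native lipid II, because fluorescent patches alone do not prove oligomerisation.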